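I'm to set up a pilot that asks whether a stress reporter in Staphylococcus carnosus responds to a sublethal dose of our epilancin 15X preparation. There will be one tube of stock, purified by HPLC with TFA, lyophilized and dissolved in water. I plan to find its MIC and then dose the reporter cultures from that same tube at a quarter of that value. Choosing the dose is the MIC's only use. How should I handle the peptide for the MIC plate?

An epilancin dried from TFA fractions and put straight into water looks much weaker than one lyophilized at least three times from 2 mM HCl. If I were reporting its potency or ranking it against analogs, I would do that exchange first.

Here, though, the cultures will be dosed from the very tube I am testing. I need to know how much of that particular solution stops growth. An exchanged aliquot would give a lower MIC that doesn't describe the material going into the reporter cultures, and a quarter of that value could be too little to provoke any response.

So I'll make twofold dilutions of the existing stock, in replicate, using the reporter strain and the medium planned for the pilot. I'll read the lowest concentration with no visible growth, divide it by four and check that cultures still grow at that dose. In my records, the number will be labeled as the working MIC of this unexchanged stock.

The peptide goes onto the plate as it is.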